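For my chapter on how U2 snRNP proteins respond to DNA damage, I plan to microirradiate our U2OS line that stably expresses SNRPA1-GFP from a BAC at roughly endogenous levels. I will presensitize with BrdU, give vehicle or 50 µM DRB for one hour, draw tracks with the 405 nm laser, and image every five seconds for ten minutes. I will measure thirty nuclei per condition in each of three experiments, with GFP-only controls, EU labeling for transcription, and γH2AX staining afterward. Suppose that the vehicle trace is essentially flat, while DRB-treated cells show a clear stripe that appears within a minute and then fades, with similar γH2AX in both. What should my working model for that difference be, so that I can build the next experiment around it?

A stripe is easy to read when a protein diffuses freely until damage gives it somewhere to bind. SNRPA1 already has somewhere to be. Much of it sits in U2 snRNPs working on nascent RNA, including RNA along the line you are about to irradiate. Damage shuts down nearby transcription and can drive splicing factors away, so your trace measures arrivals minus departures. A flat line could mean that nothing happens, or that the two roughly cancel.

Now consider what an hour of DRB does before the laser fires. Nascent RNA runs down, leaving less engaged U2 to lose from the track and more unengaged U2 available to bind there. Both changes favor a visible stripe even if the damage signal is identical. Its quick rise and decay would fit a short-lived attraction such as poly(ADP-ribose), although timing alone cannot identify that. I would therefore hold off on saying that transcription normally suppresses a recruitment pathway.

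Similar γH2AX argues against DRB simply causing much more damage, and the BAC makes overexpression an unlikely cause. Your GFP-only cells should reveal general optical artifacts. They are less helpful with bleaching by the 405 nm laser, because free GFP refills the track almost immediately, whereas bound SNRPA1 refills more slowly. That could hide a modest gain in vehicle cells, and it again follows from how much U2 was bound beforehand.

Which matters more, having less U2 to lose or more U2 free to arrive? The shape of the vehicle trace helps. A brief arrival would be unlikely to balance a lasting departure at every time point, so the track should darken as recruitment fades. Bleaching would likewise need a lucky match in size and timing to leave no trace. An essentially flat line favors very little arrival in the first place.

I would take a shortage of free SNRPA1 as the working model. Damage offers binding sites in both conditions, but most of the protein is busy splicing until DRB releases it.

Test this by freeing it another way. Compare vehicle, DRB and an hour of the splicing inhibitor spliceostatin A, measuring stripes in some nuclei and photobleaching recovery in undamaged neighbors. The mobility measurement matters because an inhibitor cannot be assumed to release U2. Treatments that speed recovery should also reveal a stripe. If the two responses come apart, availability alone is probably not the explanation.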